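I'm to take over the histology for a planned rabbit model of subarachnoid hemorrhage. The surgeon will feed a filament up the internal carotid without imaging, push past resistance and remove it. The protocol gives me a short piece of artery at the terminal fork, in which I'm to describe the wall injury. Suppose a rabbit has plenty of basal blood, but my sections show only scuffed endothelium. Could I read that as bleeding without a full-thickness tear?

What catches my eye is that resistance is our only guide to location, and it doesn't establish one. In mice, filaments can exit through the proximal intracranial carotid or proximal anterior cerebral artery. For rabbits I'll treat that as a possibility to check. Scuffing at the fork couldn't exclude a hole elsewhere, so I'd report only that this piece has no breach.

I can't count on recovering an intact tear, but extra tissue costs little. I'll request the whole intracranial carotid with the start of the middle and anterior cerebral arteries, and search it from the proximal end.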